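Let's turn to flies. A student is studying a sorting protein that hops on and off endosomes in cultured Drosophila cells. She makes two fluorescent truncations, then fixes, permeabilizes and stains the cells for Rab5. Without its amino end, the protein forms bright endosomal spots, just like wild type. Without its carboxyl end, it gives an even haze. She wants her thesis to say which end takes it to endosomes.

Measure the endosomes' share of the fluorescence in living cells before you assign a job to either end. Express each construct near the native level, alongside an endosome marker in another color. Set the exposure to capture faint cytosol without saturating the spots. Draw your mask from the marker alone, subtract background, and calculate 100 times the summed signal in the mask divided by the summed signal in the cell. Do that for 20 to 30 cells per construct, over independent transfections. Wild type is your reference, and free fluorescent protein shows what overlapping cytosol contributes.

Why aren't her slides enough? Opening the membranes can let unbound protein escape. A truncation that has lost most of its targeting then shows beautiful spots against an emptied background. You might object that the other truncation looked hazy, so the assay must work. But constructs needn't respond alike, and that haze could even be real targeting destroyed by processing. Experience differs among laboratories, so compare your own constructs alive and processed. For now, both ends remain candidates.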